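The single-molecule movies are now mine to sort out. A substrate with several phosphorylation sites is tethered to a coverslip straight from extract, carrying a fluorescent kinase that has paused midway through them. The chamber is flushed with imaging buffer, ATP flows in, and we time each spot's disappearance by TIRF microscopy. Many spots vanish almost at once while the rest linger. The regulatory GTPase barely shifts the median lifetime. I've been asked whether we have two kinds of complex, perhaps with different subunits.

I can get two populations without invoking another subunit. Flushing may pull product ADP out of many kinases and leave it in others. The empty ones would take up ATP immediately and dominate the median, hiding any effect of the GTPase on slow ADP departure.

So I need chambers soaked in 10 µM ADP and 10 mM MgCl₂, alongside untreated ones. I'll lengthen the soak until the early losses with ATP stop shrinking. Every later solution in those chambers must contain ADP, imaging buffer included, or I'll undo the loading. Then I'll inject buffer, GTPase, 100 µM ATP, or both, settling on one nucleotide ratio after a titration.

After correcting for bleaching, I'll fit spot survival to F(t) = P + (1 − P)exp(−kt), with k the departure rate constant and P the lingering fraction. In untreated chambers given only ATP, 1 − P roughly counts empty kinases. If I'm right, soaking will raise P and the GTPase will restore departures. My spots report only protein, though, so proving exchange needs a separate ADP dissociation assay.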